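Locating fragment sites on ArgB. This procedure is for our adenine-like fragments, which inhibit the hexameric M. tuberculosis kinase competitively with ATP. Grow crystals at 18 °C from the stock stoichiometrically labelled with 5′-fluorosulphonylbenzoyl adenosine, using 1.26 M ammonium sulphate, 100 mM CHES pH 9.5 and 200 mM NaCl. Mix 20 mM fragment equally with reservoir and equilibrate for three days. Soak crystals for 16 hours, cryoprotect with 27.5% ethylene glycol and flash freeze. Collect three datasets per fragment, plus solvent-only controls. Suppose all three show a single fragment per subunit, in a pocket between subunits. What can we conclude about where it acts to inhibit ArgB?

We cannot conclude where it acts to inhibit, only that it binds between subunits in the labelled enzyme. Fluorosulphonylbenzoyl adenosine is an ATP analogue that reacts covalently in nucleotide sites, so stoichiometric labelling should obstruct the very site where an adenine-like, ATP-competitive fragment most likely acts. Absence from that site is therefore uninformative, and all three datasets share the same obstruction. The interface pocket could be allosteric, but it could also be an incidental site filled at roughly 10 mM fragment.

Repeat the soaks or co-crystallise using unlabelled ArgB. If the fragment still occupies only the interface, mutate that pocket and test whether inhibition is lost while catalytic activity is retained.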